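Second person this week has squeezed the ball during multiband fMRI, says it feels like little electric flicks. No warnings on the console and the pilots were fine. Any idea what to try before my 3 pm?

That sounds like peripheral nerve stimulation from the EPI readout. Sensitive people can feel it below the console's warning level, so your pilots may simply have had higher thresholds. Before 3 pm, I'd do this:

1. Compare the protocol with the pilot version, especially echo spacing, gradient mode and slice tilt, and undo any changes.
2. Save a backup with echo spacing about 10 to 15% longer, or a slower gradient mode. Check that predicted stimulation falls, ideally to 70% or less, and that TE and TR still fit. Lowering the multiband factor alone is unlikely to help.
3. Check the phase encoding direction. On whole-body systems, anterior to posterior is usually gentler for axial slices than left to right.
4. Position the participant with hands apart, ankles uncrossed and padding between skin and bore or cables.
5. Explain that they may feel harmless tapping, then run 20 to 30 seconds and check in.

If they feel flicks, switch to the backup, or start with it if the study can tolerate the change. Should that fail, try slightly larger in-plane voxels at the longer spacing. Record any changes and match your field map scans to them.

Stop for pain, heat or burning, or if the flicks continue with the sequence off, and report both earlier events to your MR physicist today.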